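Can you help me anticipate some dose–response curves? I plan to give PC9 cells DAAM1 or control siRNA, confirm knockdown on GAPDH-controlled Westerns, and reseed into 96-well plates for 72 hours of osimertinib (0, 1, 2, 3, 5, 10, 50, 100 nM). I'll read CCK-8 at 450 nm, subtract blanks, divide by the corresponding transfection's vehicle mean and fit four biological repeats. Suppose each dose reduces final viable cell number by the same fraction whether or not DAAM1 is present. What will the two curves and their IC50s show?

CCK-8 was designed for cultured cells that reduce WST-8 to a soluble coloured product roughly in proportion to their number. It relies on metabolically active cells, free access to reagent and little chemical or optical interference. PC9 cultures fit those requirements, and osimertinib at 100 nM or less is far too dilute to contribute appreciable colour.

One possible complication is that DAAM1 knockdown, through its effects on actin, could change attachment, growth or dye reduction per cell. Dividing by each transfection's own vehicle mean cancels any such effect that is constant across doses. For example, if blank-corrected vehicle readings are 1.2 for control and 0.8 for knockdown, a dose that halves cell number gives 0.6 and 0.4, both 50%. Osimertinib may also lower metabolism per surviving cell, but that would move both curves together. Separation would require a substantial, knockdown-specific metabolic response to the drug, and nothing given suggests one.

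Another possibility is saturation of the signal in dense vehicle wells, which could compress one curve more than the other. This would require both different cell densities and readings beyond the linear range. With ordinary seeding and development times, it is unlikely to matter much.

The two normalised curves should therefore overlap within experimental scatter, starting at 100% and falling with the same slope to the same lower level. Their IC50s should be indistinguishable, with a ratio near one, even if the raw absorbances differ. For sensitive PC9 cells, a rough expectation is several to a few tens of nanomolar, with less precision if the midpoint lies in the gap between 10 and 50 nM. The overlap would correctly indicate that DAAM1 knockdown does not change proportional sensitivity to osimertinib over 72 hours.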